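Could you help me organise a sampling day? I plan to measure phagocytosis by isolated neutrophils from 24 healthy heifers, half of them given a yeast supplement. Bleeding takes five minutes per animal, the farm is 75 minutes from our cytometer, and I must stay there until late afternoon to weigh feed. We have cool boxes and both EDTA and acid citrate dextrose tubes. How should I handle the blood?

Look first at the gap between collection and measurement. A specimen that can change by itself goes on doing so while it waits, often even when cold, leaving less of its initial form. Respiratory syncytial virus is an example: its F protein refolds during a few days of refrigeration, although the total amount detected can look reassuring.

Your neutrophils have their own spontaneous change, apoptosis. If morning blood comes home with you, you will test a partly dying population and may attribute its behaviour to the heifers or their feed.

Neither of your anticoagulants will keep chilled neutrophils for the day. Expect about 90% viability through three hours, about 80% at six, and a third or more apoptotic at twelve. Arrange for isolation to start within three hours of each batch's first bleed. Subtracting 75 minutes for travel and 45 for packing, handover and margin leaves an hour, enough for twelve heifers. Send two batches by courier to a waiting colleague, with six animals per diet in each. Alternate diets and record the delays, because measured phagocytosis shifts even within that window.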